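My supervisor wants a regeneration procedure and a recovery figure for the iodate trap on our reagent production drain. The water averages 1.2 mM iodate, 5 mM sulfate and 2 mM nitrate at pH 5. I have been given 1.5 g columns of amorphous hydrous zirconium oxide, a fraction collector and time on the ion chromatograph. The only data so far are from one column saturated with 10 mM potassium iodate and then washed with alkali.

The choice that matters most is what I load with. Strong, pure iodate leaves something like a sixth of the uptake resistant to alkali, while a more dilute feed containing sulfate usually leaves next to nothing. Reusing the old percentage would undersell recovery. Reusing the old residue per gram would be worse, since it could be as large as everything the trap captures from the drain. I expect reduced capacity and an almost clean strip, and I will test that as follows.

1. I will start with an unused column and real drain water at pH 5. Any synthetic substitute must include the sulfate, because nitrate competes too weakly.
2. I will collect fractions until iodate settles at its feed value. Sulfate can push bound iodate back out, so I must continue through any overshoot.
3. I will calculate q = Σ(C₀ − C)ΔV/m, where C₀ and C are feed and effluent concentrations, ΔV is fraction volume and m is sorbent mass. Dropping negative terms would inflate uptake and create an apparent residue, so they stay in.
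4. After a brief rinse, I will pump 0.1 M NaOH until hardly any iodate emerges. Recovery is the amount eluted divided by qm. I will confirm any gap by measuring iodine on the solid from a duplicate bed.
5. I will rinse again and pump 0.1 M HCl until the pH is the same at both ends. Exchange needs protonated hydroxyl groups, so salt or alkali alone will not restore full uptake.
6. I will run several cycles and quote the first on its own, since fresh oxide can return less even with sulfate present.

My report should say that sulfate plausibly blocks the irreversible sites, but that this is unproven. If we need the cause, I can load at 1.2 and 10 mM iodate, each with and without sulfate, and strip all four alike. Trace iodate, sulfate-free water or long standing times would need separate tests.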